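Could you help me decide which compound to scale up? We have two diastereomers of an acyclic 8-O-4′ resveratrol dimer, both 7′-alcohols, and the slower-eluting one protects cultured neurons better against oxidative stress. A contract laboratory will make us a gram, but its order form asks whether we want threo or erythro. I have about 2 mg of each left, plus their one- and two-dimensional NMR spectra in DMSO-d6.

Base the order on your carbon spectra. The familiar H-7′/H-8′ coupling rule could buy you the wrong compound, since DMSO puts both isomers at practically the same value, around 6 Hz. Neither ROE nor making 7′-ethers gets around this.

Compare C-7′ and C-8′ under matched conditions, and treat the sample with both shifts roughly 0.5–1 ppm higher as threo. Then redissolve both in acetone-d6, where threo's H-8′ doublet should measure about 7 Hz and erythro's nearer 6 Hz. Supporting evidence is limited, so hold the order if these checks disagree.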